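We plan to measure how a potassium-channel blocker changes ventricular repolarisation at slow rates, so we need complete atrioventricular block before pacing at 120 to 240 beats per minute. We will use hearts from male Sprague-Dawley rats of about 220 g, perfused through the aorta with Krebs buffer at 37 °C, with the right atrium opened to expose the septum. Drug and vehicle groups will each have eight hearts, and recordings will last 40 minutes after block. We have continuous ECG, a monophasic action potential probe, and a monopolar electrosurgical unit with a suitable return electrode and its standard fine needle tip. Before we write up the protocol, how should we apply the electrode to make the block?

With the right atrium open, you can see the coronary sinus opening and the septal leaflet of the tricuspid valve. Together with the tendon of Todaro, they outline a triangle whose apex contains the atrioventricular node. The usual answer is to put the needle there and coagulate briefly.

If a correctly placed burn nevertheless ruined the preparation, what would have happened? Current could provoke ventricular fibrillation, but small, healthy rat hearts often recover spontaneously, and brief radiofrequency bursts limit that risk. Pooled buffer could divert current, but blotting deals with that. Heat could alter repolarisation, but a tiny lesion should be well away from a probe on the left ventricular free wall, and vehicle hearts receive it too.

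The depth of the lesion worries me more. In a rat this size, the target lies in very thin tissue immediately beside the aortic root. A fine point concentrates both force and current, so it can puncture or cut where you intended only to heat. Your aortic root is pressurised and supplies the coronaries. A hole there could divert perfusate and cause ischaemia, changing the action potential even though the ECG showed perfectly convincing block.

That risk follows directly from the tip and the anatomy, so it should change how you hold the electrode. Laying the side of the tip against the tissue spreads the contact and favours shallow coagulation without requiring different equipment.

I would therefore blot the field and rest the side of the needle's last millimetre lightly on the triangle's apex, without pushing towards the aorta. Use the lowest effective contact coagulation setting in bursts of about one second, stopping as soon as atria and ventricles beat independently. Before baseline recording, confirm that dissociation persists for ten minutes with an escape rate below 120, and that perfusion pressure and flow show no abrupt change suggesting a leak. I am fairly confident this will give lasting block, although results differ between labs on whether surface contact alone achieves that, and the effective power will depend on your unit.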